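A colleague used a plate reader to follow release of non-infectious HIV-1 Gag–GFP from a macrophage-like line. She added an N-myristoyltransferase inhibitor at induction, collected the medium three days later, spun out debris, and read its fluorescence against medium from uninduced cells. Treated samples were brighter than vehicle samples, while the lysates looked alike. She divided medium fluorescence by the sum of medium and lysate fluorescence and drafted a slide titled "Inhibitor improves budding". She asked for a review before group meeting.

The slide's conclusion does not follow from this measurement. GFP glows whether or not its Gag is in a particle, so the plate reader pools the two forms just as a p24 ELISA does. Without myristoylation, Gag can fail to assemble and still leave the cell, apparently as soluble protein. Total supernatant Gag can roughly triple while particles become undetectable. Including the lysate in the denominator cannot help, because the numerator remains a mixture.

She should repeat the experiment with a separate particle measurement.

1. Use a dose that lowers clickable myristate analog incorporation and leaves viability intact. The margin can be narrow, and dying cells spill Gag.
2. Clear the medium at 3,000 g for 10 minutes, then reserve aliquots for fluorescence and total p24 ELISA.
3. Spin the rest through 20% sucrose at roughly 120,000 g for one hour at 4°C. Blot equal proportions of the pellets for Gag, and blot the lysates too. The pellet result should decide the slide's title.
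4. Calculate treated divided by matched vehicle for total, pelleted and cellular Gag. If these go up, go down and hold steady, respectively, the evidence points to blocked assembly with soluble release.
5. Check any blank pellet by spiking treated medium with vehicle supernatant, which should restore the band. Add 1% NP-40 to another vehicle sample before spinning to test membrane dependence.
6. Test for degradation with a proteasome inhibitor, and look by microscopy for loss of Gag clusters that colocalize with CD81.

The expected size of the rise comes from one engineered, protease-deficient line, and the exit route is unknown. She can confirm soluble Gag by blotting the layer above the cushion, which also distinguishes the fusion protein from free GFP. For now, her graph should be labeled "total supernatant fluorescence" and make no claim about budding.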